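**Isolating observer mice can cost you freezing**

In observational fear experiments, where mice witness others receiving tone–shock pairings before being conditioned themselves, it is tempting to isolate observers to increase social motivation. In young C57BL/6J mice, this can reduce the freezing you want to measure. Observers housed alone for about two days, from 24 hours before habituation until testing, freeze less than group-housed observers. The drop appears mainly during their own tone–shock trials, so you could mistake a housing effect for weak learning in the strain.

**What solitary housing changes**

Freezing falls because the observers are housed alone. One possible explanation is that isolation reduces the boost gained from witnessing others' distress. Alternatively, it may lower conditioning or freezing in general, whether or not the mouse has witnessed anything.

**Housing observers and checking the effect**

Either way, keep observers with their cagemates, for example in groups of four, before and between sessions. Expect more freezing during direct conditioning than with isolation. Score the initial tone-only responses separately from those after direct shocks begin, since the former are the cleaner measure of socially acquired fear.

If you need to know what isolation does in your system, randomize cages from one cohort to group or single housing and run them together. Give both arms clean cages 24 hours before habituation. In each arm, let half witness tone–shock pairings and half tones only. Then compare freezing during direct conditioning, using a shock that keeps freezing below ceiling. A drop mainly in mice that witnessed shocks means isolation reduces the observational boost. An equal drop in both means a general effect.

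**Which observers this applies to**

The effect holds in seven- to eight-week-old C57BL/6J mice from mixed-sex, mixed-strain cages that have had repeated earlier 24-hour isolations. It occurs with one priming shock, two daily sessions of hearing and smelling the demonstrators, and testing about 15 minutes after the second. Don't assume that it carries over to a first isolation, other isolation schedules, adults, same-sex or single-strain cages, unprimed mice or other strains.

**When separation is still fine**

Group-housed C57BL/6J observers still show enhanced freezing after about 15 minutes alone before testing. In BALB/cJ observers, which show little socially acquired freezing to begin with, two days of isolation does not change freezing.

For observational fear work in C57BL/6J mice, keep observers with their cagemates and separate them only briefly for procedures, unless isolation is itself your question.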